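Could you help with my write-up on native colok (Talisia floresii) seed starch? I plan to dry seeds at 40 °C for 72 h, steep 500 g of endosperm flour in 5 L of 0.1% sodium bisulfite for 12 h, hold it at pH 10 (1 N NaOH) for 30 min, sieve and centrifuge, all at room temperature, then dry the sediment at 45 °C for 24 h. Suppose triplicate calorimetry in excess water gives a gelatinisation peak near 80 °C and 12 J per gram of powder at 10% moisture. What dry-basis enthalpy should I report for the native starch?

The value represents native starch provided that isolation leaves the crystalline order of the granules intact. Alkali can swell and damage granules, but pH 10 corresponds to only about 0.1 mM hydroxide, roughly a thousandfold or more below the level that gelatinises starch at room temperature. Thirty minutes at that pH, with the NaOH stirred in, is a mild treatment for removing protein. Both drying temperatures are also far below the 80 °C peak.

Only the moisture correction is therefore needed. Each gram of powder contains 0.90 g of dry matter, and 12 ÷ 0.90 = 13.3. Report a gelatinisation enthalpy of about 13.3 J/g on a dry basis.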